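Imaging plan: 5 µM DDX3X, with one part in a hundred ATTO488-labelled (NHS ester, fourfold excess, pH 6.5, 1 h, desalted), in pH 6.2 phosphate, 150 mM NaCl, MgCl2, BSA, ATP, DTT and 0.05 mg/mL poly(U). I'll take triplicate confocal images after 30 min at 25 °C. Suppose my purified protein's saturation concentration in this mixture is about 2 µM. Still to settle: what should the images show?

Your 5 µM is about 2.5 times the saturation concentration, so the question is whether anything in the preparation could erase that margin. ATP can act as a hydrotrope and drive RNA remodelling, magnesium and poly(U) alter charge interactions, BSA can interact weakly with the protein, and pH and salt tune its self-association, while DTT keeps cysteines reduced. However, your 2 µM figure applies to this mixture, so those effects are already counted.

The label is the main addition. ATTO488 replaces an amine's positive charge with a negatively charged dye, which could alter how that molecule partitions. But labelling at pH 6.5 with a fourfold excess should be light, favouring the N-terminus, and only one molecule in a hundred comes from that stock. Those 50 nM of a hydrophilic conjugate would have to more than double the threshold of the bulk protein to abolish condensation, which is very unlikely. Any free dye surviving desalting would mostly add background.

Tube walls and the coverslip also adsorb protein, but they would need to remove about 60% of it to bring you below saturation. That is unlikely at this concentration with BSA present. Bare glass is more likely to flatten droplets that land on it, so passivate it if shape matters, and seal the chamber against evaporation.

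You should see bright, roughly round DDX3X condensates against a dimmer, diffuse background in all three images, probably from below a micrometre to a few micrometres across. About 2 µM should remain dissolved, with roughly 3 µM, or 60% of the protein, in the condensates. Because they are so concentrated, they will occupy only a small fraction of the volume. Expect more near the coverslip as they settle, possibly with some fused or clustered, and image at a consistent height.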